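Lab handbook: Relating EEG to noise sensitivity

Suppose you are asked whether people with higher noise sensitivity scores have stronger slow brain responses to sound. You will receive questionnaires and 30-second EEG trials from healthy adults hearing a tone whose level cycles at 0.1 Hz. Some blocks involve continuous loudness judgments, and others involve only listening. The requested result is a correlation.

Ordinarily you would correlate summed harmonics with sensitivity, but rating adds weak harmonics that could distort that relationship.

1. Remove transients, which could contaminate 0.1 Hz. Subtract each trial's 0.5-second moving mean, then add that mean back after 2-second median and Gaussian (1-second full width at half maximum) filtering.
2. Score only 0.1 Hz, leaving task-dependent harmonics for separate reporting. Near Cz, take trial-averaged log power minus the adjacent bins' mean. Use listening blocks if rating changes it.
3. Test scores against zero, since this tone gives no consistent fundamental. If they are at chance, report no reliable slow response to relate to sensitivity.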